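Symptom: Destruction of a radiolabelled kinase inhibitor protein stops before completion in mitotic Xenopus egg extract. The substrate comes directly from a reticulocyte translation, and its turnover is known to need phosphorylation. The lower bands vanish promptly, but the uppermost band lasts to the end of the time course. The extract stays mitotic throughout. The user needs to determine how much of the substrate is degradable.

Most people first add more extract or incubate longer, but neither undoes phosphorylation acquired during translation. Those early phosphates can hurry substrate into a protected, hyperphosphorylated form. Instead, expose part of the translation to immobilized alkaline phosphatase (30 minutes, 37°C) until it runs as its fastest band. Remove the beads with a desalting spin column so that the enzyme cannot disturb the extract. Run it beside desalted, untreated material and total all bands. A smaller residue after treatment means you were underestimating degradability. Only one protein is known to support this explanation, so abandon the step if nothing changes.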